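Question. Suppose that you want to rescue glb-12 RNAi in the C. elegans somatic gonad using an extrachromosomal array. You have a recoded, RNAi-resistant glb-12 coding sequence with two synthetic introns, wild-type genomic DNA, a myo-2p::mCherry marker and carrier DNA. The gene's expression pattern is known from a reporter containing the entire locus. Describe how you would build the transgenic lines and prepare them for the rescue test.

Model answer. The task is to make a rewritten gene follow a pattern established with the intact one. Rewriting preserves the protein, but a gene also holds regulatory information, some of it between the exons. A replacement can therefore encode a perfect product and never be switched on in the right cells.

Simply placing this sequence between the glb-12 flanks would meet that problem. Those flanks require the native introns to drive somatic gonad expression, probably because of enhancers within them, and the two synthetic introns are no replacement. Rescue in that tissue would fail, suggesting falsely that the recoded gene is nonfunctional or that the RNAi phenotype is off-target.

I would join the recoded sequence to both flanks as a linear PCR product, and supply the introns separately. From the genomic DNA, I would amplify and purify intron 1, introns 2 and 3 as one piece, and intron 4. The injection mix would contain the rescue construct at 25 ng/µL, each fragment at 2–6 ng/µL and the marker at 2.5 ng/µL, with the fragments counted toward total DNA when adding carrier. I would keep several lines, and check somatic gonad expression using a fluorescently tagged version injected with the same three fragments.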